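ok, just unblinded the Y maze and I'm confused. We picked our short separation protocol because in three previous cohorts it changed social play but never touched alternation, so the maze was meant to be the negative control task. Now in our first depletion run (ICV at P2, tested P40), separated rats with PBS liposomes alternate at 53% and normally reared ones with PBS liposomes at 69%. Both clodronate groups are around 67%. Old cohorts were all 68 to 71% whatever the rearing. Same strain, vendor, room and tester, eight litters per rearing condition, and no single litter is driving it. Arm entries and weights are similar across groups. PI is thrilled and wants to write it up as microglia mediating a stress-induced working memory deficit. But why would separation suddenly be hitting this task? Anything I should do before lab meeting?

My best bet is that separation now comes with a second hit. Unlike your old cohorts, these rats had anaesthesia, an ICV needle and liposomes at P2, and PBS liposomes aren't inert, since microglia and macrophages engulf them. Separation alone gave 68 to 71%, injection alone gives 69%, and only the combination drops. Clodronate could be removing the cells that respond to that insult. Microglia may still matter, but the claim would be that separation plus a neonatal brain challenge impairs alternation.

The other contender is a one-off cohort effect, though eight consistent litters make noise less likely.

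Before lab meeting, test the rearing by liposome interaction with litter as a random effect, and plot litter means beside the old cohorts. Check whether injector, liposome lot, anaesthesia time or the gap between injection and separation differed for that group. Rescore videos blind for turning bias, since 53% is about chance. If you have brains, look for enlarged ventricles, track damage and Iba1 changes.

Then propose crossing both rearing conditions with no injection, PBS alone, PBS liposomes and clodronate, split within litters. A deficit only with PBS liposomes implicates the liposomes, one with plain PBS too implicates the procedure, and one in uninjected separated rats supports your PI's reading. I'd hold the write-up for that run.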